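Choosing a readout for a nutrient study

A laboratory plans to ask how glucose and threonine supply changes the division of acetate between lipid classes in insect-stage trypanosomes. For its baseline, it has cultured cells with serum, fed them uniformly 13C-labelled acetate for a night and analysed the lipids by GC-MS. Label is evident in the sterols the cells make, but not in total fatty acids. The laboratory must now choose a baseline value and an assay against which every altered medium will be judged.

It is tempting to set the fatty acid baseline at zero and continue with GC-MS. Any later labelling would then look like a pathway switching on, although it might have been running all along.

Enrichment is a fraction, and its denominator matters:

Excess enrichment = incorporated tracer carbon / total pool carbon.

A large pool need not receive more precursor, because scavenged lipid can fill it. These cells hold roughly five to ten times more fatty acid than sterol and can put similar amounts of acetate into each. The fatty acid signal is therefore several times weaker and may be lost against natural 13C.

Begin by evaluating the formula with independent figures for incorporation and pool size. When the answer lies near the variation between unlabelled samples, choose 14C, which has almost no natural background.

For each condition, incubate about 10^8 cells for 16 hours in 5 ml of medium containing 4 mM acetate and 10 µCi of [1-14C]acetate. Keep glucose, threonine and leucine fixed except where one is the variable under study. Transesterify the extracted lipids for an hour at 80°C in 40:1 methanol and sulfuric acid. Resolve fatty acid methyl esters and sterols on a thin-layer plate, measure their radioactivity and calculate:

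Rate = band dpm / (medium dpm per nmol of total acetate × hours × cell number).

These rates provide the baseline. They exclude synthesis from other precursors and label lost on the way.

Retain parallel 13C cultures to identify the sterols being made, with one plot per species. Endogenous sterols should be labelled and cholesterol should not. Describe flat fatty acids as below detection, derive only an upper bound from them, and check it against the radioactive rate.

The evidence for dilution is indirect and limited to one strain in rich medium. Longer labelling or delipidated serum offers a way to probe it. Measure every condition afresh, since cutting acetyl-CoA production from both glucose and threonine shifts acetate strongly towards fatty acids.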